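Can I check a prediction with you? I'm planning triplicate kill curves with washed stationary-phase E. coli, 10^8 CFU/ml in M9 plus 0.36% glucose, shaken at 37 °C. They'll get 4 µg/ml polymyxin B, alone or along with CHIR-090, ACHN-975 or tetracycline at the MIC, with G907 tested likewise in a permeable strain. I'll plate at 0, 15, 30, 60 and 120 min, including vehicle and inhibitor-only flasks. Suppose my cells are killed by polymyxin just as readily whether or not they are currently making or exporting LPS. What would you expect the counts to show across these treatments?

If killing doesn't depend on making or exporting LPS, the combination curves should lie on top of the polymyxin-only curve. Vehicle counts should hold near 10^8 CFU/ml, perhaps rising modestly by two hours, and the inhibitors alone should leave counts roughly level at their MICs.

What could separate the curves anyway? An inhibitor might protect by reducing polymyxin binding, but it would have to remove or mask much of the surface LPS. These compounds act on LpxC, MsbA and the ribosome, and they go in together with polymyxin. Each cell already carries roughly a million or more LPS molecules, which blocking new supply doesn't remove, and there is little growth to dilute them. Polymyxin binds within minutes, and the inhibitors aren't polycations that would compete appreciably for those sites. Binding should be essentially unchanged.

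So I'd expect a steep fall, probably several logs over two hours, with no rescue by CHIR-090, ACHN-975 or tetracycline. The G907 combination should likewise match polymyxin alone in the permeable strain, even if that strain dies faster overall.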